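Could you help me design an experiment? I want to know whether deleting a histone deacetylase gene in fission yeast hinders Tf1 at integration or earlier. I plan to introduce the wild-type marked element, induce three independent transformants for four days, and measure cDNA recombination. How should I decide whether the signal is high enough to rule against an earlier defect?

You'll be judging against a deliberately broken version of the system, so everything depends on how much you break. One change often disables several processes that use the same parts. Channel physiologists face this with ASIC3, where mutations that seem to remove a drug's binding site also alter drug-free behaviour, and may simply have damaged the process the drug acts on.

For you, the tempting choice is an integrase frameshift. However, Tf1 integrase supports recombination apart from its catalytic work, and your strain should still have that support. The frameshift sets the bar too low, so you could overlook a shortage of cDNA.

Compare your strain with integrase that is present but inactive. Make several active-site substitutions, check that they accumulate normally and cannot integrate, and count recombinants per viable cell in liquid culture. They should average near 67% of wild type, making 60% a reasonable cutoff. The frameshift level, about 45%, is a third short and doesn't qualify. If your strain passes, check Gag, integrase and mature cDNA on blots before calling it a candidate for a late step.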